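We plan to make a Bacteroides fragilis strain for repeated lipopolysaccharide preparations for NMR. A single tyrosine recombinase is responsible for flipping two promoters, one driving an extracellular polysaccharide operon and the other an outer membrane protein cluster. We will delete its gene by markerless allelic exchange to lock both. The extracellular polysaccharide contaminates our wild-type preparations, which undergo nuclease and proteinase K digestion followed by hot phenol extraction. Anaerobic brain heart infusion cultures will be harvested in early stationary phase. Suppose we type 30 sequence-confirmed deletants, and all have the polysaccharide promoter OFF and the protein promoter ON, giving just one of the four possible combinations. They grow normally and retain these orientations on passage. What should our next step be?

Thirty deletants share one combination, and it has the polysaccharide promoter OFF, which is the state this preparation needs. Deleting the recombinase freezes whatever orientations each cell had, so a parent population dominated by that combination could easily give this result. The exchange also passes through single colonies, so the thirty may not be independent. Coupled switching or selection is possible, but recovering the other combinations would not make the lipopolysaccharide cleaner.

Could another recombinase undo the lock? Stability on passage argues against that. The outer membrane proteins stay ON, but growth is normal, and proteinase K followed by phenol should remove them. I have no particular reason to expect them to alter the lipopolysaccharide structure.

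Brain heart infusion brings its own carbohydrate, although washing the pellet should remove most of it. Early stationary harvest limits lysis. The nucleases leave small fragments that ordinary dialysis removes, and the enzymes themselves should follow other proteins into the phenol.

Hot phenol deserves more thought, because it also delivers water-soluble polysaccharides into the aqueous phase. Bacteroides fragilis makes several capsular polysaccharides under separate control, and this deletion leaves them available. Indeed, if most parental cells were already OFF, some of the contamination might be capsular, although a highly productive ON minority could explain it. That is a risk to purity which no further promoter typing can settle, whereas an extraction would show it directly.

I would take one confirmed deletant forward, freeze a master stock and make a pilot preparation by the intended method. My one check would be to compare its proton NMR spectrum with that of an existing wild-type preparation, looking for loss of the contaminant signals and any remaining polymer before scaling up. I am confident that this is the right strain to proceed with and that the missing combinations need no investigation, though only moderately sure that the first extract will be clean enough.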